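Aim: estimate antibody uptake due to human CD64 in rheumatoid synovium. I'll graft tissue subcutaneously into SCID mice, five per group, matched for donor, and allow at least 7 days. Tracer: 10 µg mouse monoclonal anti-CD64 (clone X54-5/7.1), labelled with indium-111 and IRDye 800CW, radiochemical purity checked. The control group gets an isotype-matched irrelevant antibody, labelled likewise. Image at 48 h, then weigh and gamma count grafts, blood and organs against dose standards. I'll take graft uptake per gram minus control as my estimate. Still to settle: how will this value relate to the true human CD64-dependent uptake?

The antibody itself needs the closest look. A mouse monoclonal sounds as though it must be directed against another species, but X54-5/7.1 is a mouse alloantibody against mouse CD64, the clone routinely used to identify mouse macrophages. There is no basis for assuming useful binding to human CD64. SCID mice lack functional B and T cells but retain monocytes and macrophages, so host liver, spleen and marrow will capture tracer, as will mouse cells entering and surrounding the graft. After a week of wound healing and revascularisation, those cells could account for the whole excess over control. The isotype cannot subtract this, because it is genuine antigen binding. Host capture may also drain a 10 µg dose from the blood, lowering passive graft uptake relative to control and possibly making the difference negative.

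The Fc portion could also bind human CD64, particularly with almost no competing mouse IgG. However, this clone is mouse IgG1, which binds that receptor poorly, and the matched control would share whatever binding occurred. It will not rescue the measurement.

The chelator and dye can modify binding-site lysines, and heavy IRDye loading speeds liver clearance, neither of which radiochemical purity reveals. At roughly one or two dyes per antibody, matched between tracers, these effects should be small beside the species problem.

As planned, your value will mainly reflect mouse CD64 binding and altered clearance, and it will have no dependable relation to human CD64-dependent uptake, even if the images look convincing. Check the clone name on the vial, then switch to an anti-human CD64 antibody such as 10.1 with a mouse IgG1 control. Before grafting, confirm that the labelled conjugate binds human CD64-positive cells and not macrophages from your SCID strain. With comparable blood levels, the subtraction should then be a reasonable estimate, which you can verify by blocking with excess unlabelled antibody.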